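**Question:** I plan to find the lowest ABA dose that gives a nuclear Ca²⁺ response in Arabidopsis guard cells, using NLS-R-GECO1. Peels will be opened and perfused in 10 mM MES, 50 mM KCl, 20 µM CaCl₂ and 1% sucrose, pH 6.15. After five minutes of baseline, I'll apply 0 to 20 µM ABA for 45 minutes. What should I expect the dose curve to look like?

**Best answer:** That depends on your zero, which is itself a mixture of things that cells can respond to. Whenever the blank produces the same readout as the treatment, weak effects disappear into it.

People testing whether a protein bursts red blood cells meet this. Buffer alone bursts some cells, while added protein can protect them, probably by coating surfaces, so subtracting the buffer reading can wipe out real activity.

Your blank is opening buffer, and its 20 µM CaCl₂ is known to set guard cell nuclei fluctuating strongly enough to score as responses. The 50 mM KCl doesn't prevent it. So expect peaks even at zero ABA. Since real ABA responses are irregular too, low doses may be indistinguishable from that floor, and fluctuations during the baseline will raise F₀ and reduce your normalized amplitudes. You would probably put the threshold dose too high.

Keep the full buffer for the three hours of opening in light. For the five-minute baseline, switch to 10 mM MES, 50 mM KCl and 1% sucrose at pH 6.15, with no added CaCl₂. You don't need a chelator. Make every ABA dilution in this solution, because bringing calcium back would add a second stimulus. Before running the series, check that the zero dose stays flat for all 45 minutes and that 20 µM ABA still gives a response.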